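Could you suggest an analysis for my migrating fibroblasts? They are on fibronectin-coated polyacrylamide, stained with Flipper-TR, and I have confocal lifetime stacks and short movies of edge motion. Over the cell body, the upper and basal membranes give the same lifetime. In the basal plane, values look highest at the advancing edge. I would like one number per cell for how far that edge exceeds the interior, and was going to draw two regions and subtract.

Go ahead with your two regions and subtract. Use the movies to pick an advancing stretch of edge, draw a band along it, and place the interior region a fixed distance behind it. Calculate Δτ = τ(edge) − τ(interior) for each cell, keeping the band depth and lifetime fitting settings constant. Then summarize the differences by independent experiment.

This calculation gets into trouble on glass or silicone, where adhered membrane reads lower than free membrane, by about 0.25 ns on glass. The optical section catches both at the outline, which probably explains why the outer 1–2 µm reads high there even without protrusion. In that setting you would have to measure beyond that strip.

Your cells are on a hydrogel, and their upper and basal lifetimes agree. Mixing the two surfaces therefore adds no offset, and trimming the edge would throw away the membrane you want to measure. Report Δτ in nanoseconds, with a positive value generally indicating higher tension at the front. If you change substrates, compare the two surfaces again.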